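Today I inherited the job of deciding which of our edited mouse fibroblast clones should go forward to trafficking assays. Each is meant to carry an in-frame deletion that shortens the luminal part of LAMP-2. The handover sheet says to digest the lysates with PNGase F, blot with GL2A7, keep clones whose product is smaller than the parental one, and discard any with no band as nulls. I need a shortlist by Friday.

A band appears only when the antibody recognizes what digestion leaves behind. GL2A7 will probably miss LAMP-2 after PNGase F, so even the parental line could score as null. I will size the products with a cytoplasmic tail antibody instead, once I have checked its isoform specificity and seen it detect deglycosylated parental protein around 40-50 kDa. Findings on GL2A7 are scant and vary by lab, so I will first try both antibodies on digested and mock-treated parental lysate. No clone gets discarded because of an empty GL2A7 lane.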